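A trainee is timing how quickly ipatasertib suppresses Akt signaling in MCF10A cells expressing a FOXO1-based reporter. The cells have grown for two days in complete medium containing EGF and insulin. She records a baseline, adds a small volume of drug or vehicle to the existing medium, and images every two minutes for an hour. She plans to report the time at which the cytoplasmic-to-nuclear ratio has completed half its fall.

**1. When is this reporter's first hour unreliable?**

When starved MCF10A cells suddenly receive EGF plus insulin, some export occurs even with Akt blocked. Scoring must then wait about an hour, until inhibitor controls settle.

**2. Does that apply here?**

No. These cells remained in their growth medium, so there is no acute stimulation to provoke that transient.

**3. How should she proceed?**

She should use the whole recording as planned. After checking that vehicle traces stay steady, she finds when each treated trace passes halfway between its baseline and its lower plateau. That time includes the reporter's return to the nucleus.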